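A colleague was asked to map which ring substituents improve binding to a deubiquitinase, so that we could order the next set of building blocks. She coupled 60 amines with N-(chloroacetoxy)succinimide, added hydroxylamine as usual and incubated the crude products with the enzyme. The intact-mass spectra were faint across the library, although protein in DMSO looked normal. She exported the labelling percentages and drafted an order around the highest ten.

Quenching everything and sorting by percentage is routine, but percentages from barely detectable protein cannot support structure–activity conclusions. The order should wait. Carried-over hydroxylamine suppresses the signal of certain proteins, even when their close relatives are unaffected. It is a plausible culprit here, though this plate cannot prove it.

She should repeat the incubation with four controls: solvent, hydroxylamine by itself, and a mock reaction without amine, split into quenched and unquenched portions. The deciding readout is absolute protein intensity.

If both hydroxylamine samples fade while the unquenched mock gives strong, mostly unmodified protein, she should remake the plate and omit the quench. If that mock instead shows a heavy ladder of +76 Da adducts, she needs less ester or purified products. No substitute quencher has been established.

The rerun needs reagent-only wells for background. She should remove multiply labelling compounds and select those whose expected single adduct outperforms the purified parent at the same concentration. Once purified samples reproduce the substituent trends, she can order the building blocks.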